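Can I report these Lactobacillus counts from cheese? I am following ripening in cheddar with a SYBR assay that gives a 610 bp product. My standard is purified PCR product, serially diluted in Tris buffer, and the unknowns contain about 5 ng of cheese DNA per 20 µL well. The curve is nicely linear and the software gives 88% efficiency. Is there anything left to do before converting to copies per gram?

Best answer: Yes, because that 88% can hide a mismatch. With long products, standards containing hardly any DNA can amplify less efficiently than your cheese extracts, making counts severalfold too high.

Rerun with salmon sperm DNA at 0.05 ng/µL final in the entire master mix, blanks included. Then compare individual wells. Export unsubtracted fluorescence, let LinRegPCR set baselines, and fit log10 fluorescence against cycle across four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1), and standards should match unknowns. Not every mix responds, so include a carrier-free set.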